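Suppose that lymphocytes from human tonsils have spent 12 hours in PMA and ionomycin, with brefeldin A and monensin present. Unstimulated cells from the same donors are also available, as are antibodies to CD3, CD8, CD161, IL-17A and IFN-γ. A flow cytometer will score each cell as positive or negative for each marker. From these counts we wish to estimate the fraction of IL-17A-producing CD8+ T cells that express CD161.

Let N be the number of CD8+ producers, f the fraction containing CD161, and d the probability that such a cell stains above threshold. Ignoring background, we count Nfd positives, so the observed fraction is fd. Collecting more events cannot remove d.

Before fixation, antibody reaches only surface protein. Stimulation depletes that pool, apparently through internalization, so d falls and we underestimate f. Permeabilization exposes the internal pool too, raising d provided that the epitope survives. Clone DX12 has worked after Foxp3/transcription factor buffers.

The procedure follows. Stain for viability, CD3 and CD8, then fix, permeabilize and block Fc receptors. Add DX12 with the cytokine antibodies in permeabilization buffer for 30 minutes at 4°C, and wash twice in that buffer. Divide CD161+ IL-17A+ CD8+ events by N, reporting combined surface and intracellular CD161.

Nothing here guarantees d = 1, and trapped new protein may contribute. Because evidence is sparse, check the ratio of stimulated to unstimulated CD161+ frequency under both staining orders. It should lie closer to one after permeabilization.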